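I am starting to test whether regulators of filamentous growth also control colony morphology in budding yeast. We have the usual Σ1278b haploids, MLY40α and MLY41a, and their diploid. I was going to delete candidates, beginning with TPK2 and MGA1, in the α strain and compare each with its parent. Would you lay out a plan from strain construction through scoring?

The most important change is your starting strain. MLY40α carries 1216G>T in RIM15, creating a stop at codon 406 of a 1,770-residue nutrient-signaling kinase. MLY41a is intact. The stop alone barely reduces wrinkling, but combined with tpk2Δ or mga1Δ, which otherwise do little, it removes much of the structure. Your control would look fine while you attributed a double mutant's phenotype to one gene.

1. Sequence RIM15 in your own stocks. Search any genome data for other stops and frameshifts. Heterozygous sites in the diploid point to differences between the haploids.

2. Make the deletions in verified MLY41a. If you need MATα strains, first repair the allele or cross it out, then resequence. Count any knockout already made in MLY40α as a double mutant.

3. Use controls of the same lineage, ploidy and mating type. Here MATα colonies are somewhat simpler even with functional RIM15, and diploids are mostly smooth.

4. If a deletion's effect differs between mating types, cross the RIM15⁺ knockout to a rim15Δ strain bearing another marker. Dissect tetrads and collect wild type, each single mutant and the double mutant in both mating types.

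5. Grow them together on yeast extract and peptone agar with 0.5% glucose. On day six, score several segregants per genotype with the labels hidden.

6. Within each mating type, calculate each mutant's loss relative to wild type. A double mutant loss greater than the two single losses added together indicates synergy, although ordinal grades make this approximate.

7. Put functional RIM15 back into the double mutant, and look for a return to the mild phenotype.

Expect double mutants to keep some structure, and rim15Δ to be typically stronger than the stop. Evidence for the synergy is qualitative and covers these two genes, so test other candidates by the same cross. RIM15 need not explain every mating-type difference, and a role in filamentation does not reliably predict smooth colonies.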